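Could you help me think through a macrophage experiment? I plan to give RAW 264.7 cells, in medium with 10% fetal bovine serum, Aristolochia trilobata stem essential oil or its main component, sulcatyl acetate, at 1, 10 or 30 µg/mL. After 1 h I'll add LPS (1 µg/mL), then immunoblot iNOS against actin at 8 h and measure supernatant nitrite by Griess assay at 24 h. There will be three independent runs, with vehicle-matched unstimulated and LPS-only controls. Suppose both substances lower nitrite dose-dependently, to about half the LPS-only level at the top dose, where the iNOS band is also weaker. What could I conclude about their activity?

Nitrite at 24 hours reflects how many cells are working, how much iNOS they contain and how active that enzyme is. The main alternative to consider is therefore toxicity, since essential oils can damage membranes and fewer macrophages would make less nitric oxide.

To explain your result alone, toxicity would have to remove or disable about half the cells. Your top dose of sulcatyl acetate is roughly 175 µM, a modest exposure for a simple ester with no strongly reactive group, and serum binding and evaporation will lower the free concentration. The oil's minor constituents are less predictable, but each is present at a lower level still. The blot also helps, because simple cell loss would reduce iNOS and actin together, whereas a weaker band relative to actin means less enzyme in the remaining cells as early as 8 hours. Killing is thus an unlikely explanation, and a parallel viability reading at 24 hours with LPS present would document that.

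Scavenging of nitric oxide or interference with the Griess reaction is less plausible still. This ester has no obvious chemistry for removing half the signal, and neither effect would readily explain the weaker band.

I would conclude that both substances inhibit LPS-induced nitric oxide production in these macrophages, with about half inhibition at 30 µg/mL, at least partly by lowering iNOS protein. That is reasonable evidence of anti-inflammatory activity in vitro. Sulcatyl acetate is active by itself and probably contributes to the oil's effect, although similar potency by mass suggests that other constituents contribute too if it makes up only a modest fraction of the oil. The experiment doesn't distinguish effects on LPS signalling, transcription or protein turnover, so iNOS mRNA and a cytokine such as TNF or IL-6 would be the natural next measurements.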